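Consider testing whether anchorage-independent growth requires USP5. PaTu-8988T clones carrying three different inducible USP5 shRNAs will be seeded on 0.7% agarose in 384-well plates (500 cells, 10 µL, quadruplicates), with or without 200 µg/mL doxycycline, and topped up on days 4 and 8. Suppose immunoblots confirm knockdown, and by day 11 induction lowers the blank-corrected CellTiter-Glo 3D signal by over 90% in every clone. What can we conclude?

Agarose prevents attachment, and CellTiter-Glo 3D measures the ATP in the cells that persist or grow above it. The signal therefore falls with either fewer living cells or less ATP per cell. Induced wells differ from their controls in two ways: they express the shRNA, and they contain doxycycline.

Could doxycycline alone explain such a large loss? Induction usually takes roughly 0.1 to 2 µg/mL. Here the dose is 200 µg/mL, roughly 400 µM and at least a hundred times higher. Doxycycline inhibits mitochondrial translation at low µg/mL concentrations and commonly suppresses proliferation at tens of µg/mL. Eleven days at this dose could readily remove over 90% of the signal without any contribution from USP5.

Agreement among three hairpins argues against sequence-specific off-target effects, but all three share the same drug exposure. Likewise, the immunoblots establish that USP5 fell, without establishing why the cells failed to grow.

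We therefore cannot conclude that anchorage-independent growth requires USP5. First check whether the intended dose was 200 ng/mL. If 200 µg/mL was used, titrate to the lowest dose giving knockdown and repeat alongside inducible non-targeting and parental cells, each with and without doxycycline. A loss confined to the USP5 hairpins, ideally rescued by shRNA-resistant USP5, would support the requirement. Parallel adherent cultures would show whether it is specific to growth without attachment.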